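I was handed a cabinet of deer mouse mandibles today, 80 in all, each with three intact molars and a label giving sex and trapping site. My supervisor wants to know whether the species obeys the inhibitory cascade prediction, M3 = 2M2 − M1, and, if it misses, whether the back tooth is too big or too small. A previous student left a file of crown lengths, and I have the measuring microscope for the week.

An area ratio between two molars is their length ratio times their width ratio, and those two need not move together. If these mice have wide second molars and narrow thirds, I could get "too big" from the existing file and "too small" from areas of the same teeth. I have no grounds for choosing a winner, since the model was framed in area but length may be less genetically bound up with body size. I need both.

So the week goes to measuring maximum mesiodistal length and buccolingual width, with replicates, and multiplying them. If crowns look irregular, I'll trace outlines too, without dropping length or assuming that tracing will reconcile anything. Any jaw excluded from one analysis leaves both.

Before combining animals, I'll compare sexes and sites. As long as third molars aren't sometimes missing in these populations, a coefficient of variation beyond about 15% in a ratio will make me suspect a mixture.

Each mouse then gets two values of D = (M3 − 2M2 + M1)/M1, one per measure, with positive meaning above prediction. I'll resample mice to put a 95% interval around each mean.

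Next come two reduced major axis regressions of M3/M1 on M2/M1, judged against slope 2 and intercept −1. Points can cluster near that line without spreading along it, so I'll also test three predictions per measure, using my replicates to allow for error:

- Var(M3) = 4Var(M2) + Var(M1) − 4Cov(M1,M2)
- Cov(M1,M3) = 2Cov(M1,M2) − Var(M1)
- Cov(M2,M3) = 2Var(M2) − Cov(M1,M2)

These require at least 40–50 complete rows, so splitting by site could leave me short.

My supervisor gets a single direction only if both intervals for D land on the same side of zero. Failing that, I'll report one answer for length and another for area, and study the width ratios before speculating about development. Reversal is known from only one species, so I won't presume it.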